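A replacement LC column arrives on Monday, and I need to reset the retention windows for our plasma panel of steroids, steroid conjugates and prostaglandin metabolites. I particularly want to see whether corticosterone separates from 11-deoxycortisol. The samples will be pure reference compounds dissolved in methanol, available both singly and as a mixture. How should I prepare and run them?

Dilute the standards in your usual injection solvent and inject them directly. Pretreatment matters when these analytes are extracted from spiked, stripped plasma by precipitation and solid-phase extraction, where proteinase K digestion raises recovery and phosphoric acid lowers it. Your compounds are in methanol, with no plasma to remove and no extraction in which to lose them.

Flush and equilibrate the column according to its instructions. Make working solutions near the middle of your calibration range, and turn off retention scheduling or widen the windows so that shifted peaks remain visible.

Run a solvent blank and then the mixture with your existing gradient. Inject corticosterone and 11-deoxycortisol individually to assign their peaks, since they have the same mass, and do likewise for any other isomers. Read their separation from the mixture, aiming for a resolution of about 1.5 and flattening that part of the gradient as needed.

Finally, make your usual replicate injections of the mixture, center each window on its mean retention time, and save the updated method.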